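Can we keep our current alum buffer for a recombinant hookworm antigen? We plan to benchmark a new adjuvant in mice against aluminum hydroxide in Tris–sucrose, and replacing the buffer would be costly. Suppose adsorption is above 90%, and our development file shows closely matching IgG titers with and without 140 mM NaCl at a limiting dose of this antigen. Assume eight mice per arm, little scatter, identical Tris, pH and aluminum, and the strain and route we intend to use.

Keeping a buffer because it gives high adsorption is common practice, and its weakness is that binding can miss a loss of potency. Influenza hemagglutinin stem protein is over 90% bound to alum in Tris–sucrose with or without 140 mM NaCl, yet the salt-free version gives mice lower titers and poorer protection. That is why a saline arm is a sensible precaution with other proteins.

On your assumptions, though, you already have the comparison that decides the matter. You varied salt alone and read the antibody response to your own antigen, in the relevant strain and by the relevant route. The dose was limiting, so the match cannot be put down to both groups reaching a ceiling. The small scatter also makes a large hidden difference unlikely.

Your buffer therefore does not understate alum's titers, and reformulating would bring expense without making the antibody comparison fairer. Check adsorption on the new batch as usual, cite the salt comparison when you describe your control, and keep Tris–sucrose.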